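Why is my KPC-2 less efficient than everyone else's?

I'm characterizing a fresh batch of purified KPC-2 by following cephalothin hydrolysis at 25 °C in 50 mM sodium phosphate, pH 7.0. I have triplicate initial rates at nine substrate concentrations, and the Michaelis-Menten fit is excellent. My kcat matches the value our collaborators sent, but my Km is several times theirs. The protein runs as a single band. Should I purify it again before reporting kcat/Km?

**Best answer**

Ask your collaborators which buffer they used before you repurify. Inactive protein would lower your apparent kcat, whereas a high Km with normal kcat suggests competition. Phosphate is a competitive inhibitor of KPC-2, with a Ki near 7 mM:

Km,app = Km × (1 + [phosphate]/Ki)

At 50 mM, expect Km to be up to about eightfold too high and kcat/Km correspondingly low. Inhibitor IC50 values also rise severalfold. The curve stays hyperbolic, so your excellent fit cannot rule this out.

Repeat the assay in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Keep the HEPES dilute, since it too raises Km when concentrated, and keep phosphate from your enzyme stock below 0.5 mM in the cuvette.

To confirm the cause, run saturation curves at 10, 25, 50 and 100 mM phosphate, holding pH fixed and equalizing ionic strength with NaCl. If Km climbs while kcat holds steady, the buffer is competing. Compare numbers with your collaborators only once buffer identity, concentration and salt match.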